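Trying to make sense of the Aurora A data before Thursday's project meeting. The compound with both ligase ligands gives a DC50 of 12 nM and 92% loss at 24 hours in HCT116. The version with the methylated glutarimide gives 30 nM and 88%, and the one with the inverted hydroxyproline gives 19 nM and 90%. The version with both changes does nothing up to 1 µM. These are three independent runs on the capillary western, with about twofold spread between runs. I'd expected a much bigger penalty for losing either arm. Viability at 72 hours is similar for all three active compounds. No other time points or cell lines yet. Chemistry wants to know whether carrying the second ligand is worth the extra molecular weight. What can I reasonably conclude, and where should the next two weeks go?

Either ligase appears sufficient, but whether the second ligand earns its weight is unresolved. The 1.6- to 2.5-fold advantage is close to your run-to-run spread, with similar maximal loss and viability. The inactive double control supports ligase-dependent degradation. However, inverting the hydroxyproline may raise intracellular exposure, letting cereblon compensate and hiding a real VHL contribution.

A 24-hour readout can also hide rate differences, so spend week one running all four compounds side by side at 2, 4, 8 and 24 hours. In week two, measure each arm's contribution using the unchanged dual compound in wild-type versus cereblon and VHL knockouts, or compete with 20 µM pomalidomide or VH298, confirming blockade with single-ligase degraders. This also tests whether it survives losing one ligase. Check the epimer's exposure against the parent's by cereblon NanoBRET: a lower live-to-lysed IC50 ratio suggests better access.

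Ask chemistry for true single-ligand analogues now, because your controls retain the bulk and smaller molecules may do better. On Thursday, I'd recommend keeping both ligands until those results are in.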